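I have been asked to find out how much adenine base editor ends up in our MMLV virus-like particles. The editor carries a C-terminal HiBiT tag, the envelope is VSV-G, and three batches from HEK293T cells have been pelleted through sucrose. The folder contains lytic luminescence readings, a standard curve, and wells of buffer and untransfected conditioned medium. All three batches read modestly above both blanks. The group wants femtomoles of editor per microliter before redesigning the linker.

What catches my eye is that the signal is modest and neither blank contains particles. MMLV particles bearing VSV-G can give light in the lytic assay without any HiBiT, even when buffer and medium read almost nothing. That might add about one percent to an abundant protein's reading, but it could be everything I see from a poorly packaged editor. Tight replicates and linear dilution will not settle it, since particle background can show both. I need matched untagged particles before I quote a number.

1. I will make three independent preparations with the same editor minus the tag, alongside fresh tagged ones, and pellet them all identically.
2. I will measure p30 capsid by ELISA, so that I know particle input without relying on the tag.
3. I will read both types undiluted, at 1:10 and at 1:100, on one plate with buffer and standards.
4. After subtracting buffer, I will use wells in the linear range to calculate S = T − U × (Pt/Pu). T and U are the tagged and untagged readings, and Pt and Pu are their p30 inputs.
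5. I will scale each untagged preparation to the tagged input and take the standard deviation among them. Only if S exceeds three of those standard deviations will I convert it to femtomoles with the curve. Otherwise, my answer is "undetected above particle background."

If the editor passes narrowly, I will confirm it by immunoblot. To say it is packaged, I also need protease protection or fractionation. The untagged particles must go through that too, because background from internal proteins could look like protected editor.

Weak complementation of LgBiT by Gag-Pol or VSV-G peptides might explain the background, but that is unproven. Fortunately, I can measure its size in our preparations without knowing the cause. My first task is to find the tag-free plasmid.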